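Thin digestive threads can spill from a coral exposed to a little dimethylformamide, a common laboratory solvent. No one knows why. Yet survival, colour and photosynthesis stay normal at far higher doses, so the standard checks would pronounce the animal untroubled.

Bacteria can be just as misleading. Microbiologists often judge E. coli's output of sugary capsule by how gooey its colonies look. Gooeyness probably depends on releasing the material, however, so strains that hold on to it are underrated. In each case, the observer awaits a symptom that is optional.

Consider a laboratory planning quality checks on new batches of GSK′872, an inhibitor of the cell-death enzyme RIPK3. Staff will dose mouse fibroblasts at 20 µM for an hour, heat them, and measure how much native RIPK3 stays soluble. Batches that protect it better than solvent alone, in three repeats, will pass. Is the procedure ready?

It too relies on a symptom. Heat protection stands to binding as bleaching does to stress, or goo to capsule, and wherever it fails to appear, good material will be thrown away.

The analogies can't say whether that will happen, but it is known that GSK′872 gives no detectable protection to native RIPK3 in mouse or human cells, although it binds the isolated enzyme. The reason remains open. Expect even perfect batches to fail.

The laboratory should test purified, recombinant RIPK3 kinase domain instead, following its unfolding with a fluorescent dye from 25 to 80 °C. A good batch should match a trusted one, both in shifting the melting point at 30 µM and in shutting down enzyme activity at 1 µM.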